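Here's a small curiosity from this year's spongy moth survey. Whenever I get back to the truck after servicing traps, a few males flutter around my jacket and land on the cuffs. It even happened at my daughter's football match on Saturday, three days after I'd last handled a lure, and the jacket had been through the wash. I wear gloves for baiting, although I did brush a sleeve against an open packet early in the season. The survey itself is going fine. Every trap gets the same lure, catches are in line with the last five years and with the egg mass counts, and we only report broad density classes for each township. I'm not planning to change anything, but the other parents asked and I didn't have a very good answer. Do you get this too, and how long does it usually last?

It's well known among spongy moth trappers, and harmless. The lure, disparlure, is a synthetic version of the female's scent that clings to fabric and skin and survives washing. Males detect minute traces, so that one brush against the packet could easily explain it.

You'll stop seeing them when the flight ends in a few weeks, but the jacket may well draw males again next summer. Some people who handled the pheromone heavily have stayed attractive for years.

With catches matching your egg mass counts, I see no reason to change the survey either. Wear a different jacket to football if you'd like fewer followers, and tell the other parents that your sleeves smell like a female moth, and that the males can't bite or sting.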